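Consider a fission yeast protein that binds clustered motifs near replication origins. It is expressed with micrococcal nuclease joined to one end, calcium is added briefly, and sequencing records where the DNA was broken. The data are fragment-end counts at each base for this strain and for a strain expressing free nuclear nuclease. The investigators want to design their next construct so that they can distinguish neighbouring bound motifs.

A cut requires the nuclease to touch accessible DNA. Let d be the distance from the last rigidly held residue to that DNA, t the reach of any flexible tail, l the linker's reach, and r the span from the nuclease's attachment point to its active site. Cutting requires roughly

d ≤ t + l + r.

When t is large, reducing l hardly alters the accessible region. When a folded domain makes d large, reducing l can violate the inequality and abolish cleavage. Shortening therefore does not reliably sharpen peaks. Changing terminus moves the anchor itself and can change the pattern.

Accordingly, keep the roughly 33-residue linker, triple FLAG included, and consider tagging the opposite end. Verify calcium-dependent cutting, then calculate at each base

S = G × (c/N − c₀/N₀),

where G is genome size, c is end count, N is mapped fragments, and zero denotes free nuclease. Average S over oriented, isolated motifs to obtain a template for reading clusters.

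This geometry is plausible but unproven, and rests on sparse budding yeast evidence. Check any short linker against the long one.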